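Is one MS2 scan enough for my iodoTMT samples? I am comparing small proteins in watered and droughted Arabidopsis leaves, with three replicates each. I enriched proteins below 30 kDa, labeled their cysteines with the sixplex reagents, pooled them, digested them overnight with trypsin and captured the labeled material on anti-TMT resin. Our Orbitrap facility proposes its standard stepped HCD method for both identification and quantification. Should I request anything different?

Use the facility's standard stepped HCD method. A single scan per precursor should give you both sequence fragments and reporters.

A separate reporter scan becomes worthwhile when iodoTMT-labeled proteins enter the instrument intact. Those large ions need far more energy to release reporters than to give useful sequence fragments, so many confident identifications have empty channels. In that setting, you would pair CID at 25% with HCD at 80%.

Your overnight trypsin step settles the matter. Whatever size the proteins were when you labeled them, the instrument will be fragmenting peptides, which give up their reporters readily at ordinary TMT collision energies. Adding a second scan would lengthen the cycle and cost identifications for little return.

Search the data with iodoTMT as a cysteine modification, apply the correction factors for your reagent lot, and filter heavily co-isolated spectra as usual. In the first run, confirm as routine quality control that most labeled peptides show all six channels. Then normalize and compare the watered and droughted plants.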